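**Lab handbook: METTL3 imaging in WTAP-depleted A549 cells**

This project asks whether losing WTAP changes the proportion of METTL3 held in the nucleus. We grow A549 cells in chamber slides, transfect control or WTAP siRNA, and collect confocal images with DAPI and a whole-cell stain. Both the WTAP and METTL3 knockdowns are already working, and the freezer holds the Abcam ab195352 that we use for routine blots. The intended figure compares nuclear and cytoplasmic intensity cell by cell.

1. **Order Proteintech 15073-1-AP for the slides.** This is the decisive step. Our Abcam stock stains nuclear METTL3 well but misses most of the cytoplasmic protein, even though it passes knockdown controls and detects both pools on blots. It would inflate the ratio and could conceal the effect of WTAP loss. Software cannot restore the missing signal.

2. **Titrate on control and METTL3-depleted cells.** Pick the dilution giving the clearest separation in both nucleus and cytoplasm, because nonspecific haze is easily mistaken for cytoplasmic protein.

3. **Set up a positive control.** Try 5 mM aspirin with 3 mM nicotinamide for 24 hours. This can move METTL3 into the cytoplasm of breast cancer cells, but needs confirming in A549. Without a positive control, a dark cytoplasm tells you little.

4. **Fractionate sister cultures for every condition.** Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, lamin B1 and tubulin. The markers reveal cross-contamination, and the whole-cell lane separates movement from loss. The Abcam stock is fine here.

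5. **Express tagged METTL3 in depleted cells if you can.** Under our fixation, anti-tag and anti-METTL3 staining should shift together. The tag gives a view that does not depend on the METTL3 epitope.

6. **Quantify once the positive control is visible.** For each cell, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Plot each compartment too, since nuclear loss alone also lowers the ratio.

7. **Compare images with blots.** Expect the same direction of change, though the numbers may differ. Question the antibody if clean cytoplasmic fractions gain protein while staining stays flat, or if nuclei fade without cytoplasmic gain while total protein holds steady.

8. **Revalidate each new lot or cell line.** The supporting evidence is from one laboratory, and nobody should assume that different fixation or antigen retrieval rescues ab195352. Until the Proteintech antibody arrives, rely on step 4.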